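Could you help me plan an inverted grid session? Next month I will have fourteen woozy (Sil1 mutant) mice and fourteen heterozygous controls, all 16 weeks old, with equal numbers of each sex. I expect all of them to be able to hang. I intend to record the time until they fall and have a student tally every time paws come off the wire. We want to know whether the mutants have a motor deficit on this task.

Change the tally before you start. Healthy controls let go with their hindlimbs, while holding on with their forelimbs, roughly twenty times as often as these mutants. Counting that as failure would rank your controls as worse. Timing alone will miss the deficit, because both groups hang for most of two minutes. The mutants mostly keep their hindpaws attached and pause about three times per trial, whereas controls rarely stop.

1. Film every trial with a 120 s cutoff. Code the files so that your student scores them blind to group.
2. Count a hindlimb release whenever the hindpaws leave the grid while the forepaws hold on. Keep this count out of any error total. Tally missed grasps and grip loss leading straight to a fall separately.
3. Count immobility episodes and add up their duration. Expect pauses to average a little under 3 s, so a 3 s minimum could discard many. Try 1 s first, and inspect pause lengths in coded pilot videos before fixing the minimum.
4. Record latency and the number of mice reaching the cutoff. Similar times near 120 s do not establish normal function.
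5. If hang times differ, divide each mouse's counts and immobile time by its time spent hanging.
6. Compare releases with the sexes pooled, since that is how the difference is established. Immobile time separates the genotypes in each sex. Before relying on releases in one sex alone, run Spearman correlations with beam-walking missteps within each genotype, looking for fewer missteps with more releases and more missteps with more immobility.

Extra releases probably reflect better motor ability, although exploration may contribute. Describe any deficit as a motor impairment, because cerebellar damage, early muscle disease or both could produce it.

Report latency, immobility and releases separately, treating more immobility as worse function and more releases as a likely sign of better function.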